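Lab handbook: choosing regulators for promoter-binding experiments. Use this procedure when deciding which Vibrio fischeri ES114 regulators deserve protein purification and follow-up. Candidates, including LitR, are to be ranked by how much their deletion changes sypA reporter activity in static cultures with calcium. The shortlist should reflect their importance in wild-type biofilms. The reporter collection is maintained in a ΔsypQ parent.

Ranking on ΔsypQ ratios is customary, but can misrepresent intact cells. Deleting litR roughly doubles activity there and barely raises it with sypQ present.

1. Grow each mutant and control in both backgrounds together, sampling films and clumps, because each regulator needs its own check.
2. Compare replicated mutant-to-control ratios. Report both if they conflict, since stickiness may distort readings.
3. For conflicts, try whole-culture harvesting, confirmed mechanical lysis and normalisation to protein, so that missed cells cannot decide the order.
4. Rank by intact ratios once recovery, lysis and normalisation are verified.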